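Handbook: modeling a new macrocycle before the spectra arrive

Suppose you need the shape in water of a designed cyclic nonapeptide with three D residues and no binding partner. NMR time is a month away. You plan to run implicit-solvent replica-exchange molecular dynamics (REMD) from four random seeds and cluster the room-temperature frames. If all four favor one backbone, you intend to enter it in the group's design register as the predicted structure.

All four runs would share one force field and one sampler, and therefore the same barriers. Ring closure couples backbone torsions, so leaving a basin can require two angles to flip together. For small cyclic peptides in implicit solvent, repeats of one protocol agree better than different protocols do, and they can agree on a non-native structure. Four matching seeds do not establish convergence, so spend the time on four protocols.

1. Run REMD once with Amber96 and once with Amber14SB, both in OBC solvent. Use eight replicas spanning 300–455.5 K, 1 μs per replica and exchanges every 1 ps. Amber14SB REMD often works alone, but no single protocol is reliable for every ring.
2. Run 10 μs of simulated tempering per force field, with eight temperatures spanning 300–500 K and exchanges every 6 ps. Pair Amber96 with OBC and Amber14SB with GBN2. A second sampler can favor another structure even under an identical energy model.
3. Discard the first 10% of each run to reduce the influence of the starting structure. Keep only 300 K frames, since that is the temperature of interest.
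4. Concatenate equal numbers of frames from the four protocols. This step matters most, because wrong basins tend to differ between protocols and are diluted in the mixture, although one that recurs can still win.
5. Align the frames to remove overall motion, retain backbone principal components covering 80% of the variance, and group similar shapes with HDBSCAN.
6. If a cluster looks suspicious, rerun its protocol with only the temperature ceiling raised, which helps barrier crossing while leaving the solvent unchanged. A fall in its 300 K population well beyond the spread between repeats marks a trap. Persistence leaves the cause open.

Expect a near-native prediction for most such peptides, typically about 1 Å backbone RMSD from experiment. Enter the centroid of the largest pooled cluster in the register.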